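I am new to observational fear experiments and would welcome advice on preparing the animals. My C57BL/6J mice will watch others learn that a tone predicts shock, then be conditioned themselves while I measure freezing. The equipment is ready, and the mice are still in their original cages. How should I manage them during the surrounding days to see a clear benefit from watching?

Let the observers go on living together. People often isolate mice briefly to heighten social motivation, but in your strain, doing so from just a day before observation weakens their own later conditioning. Maintain groups of about four for two to four weeks, housed separately from demonstrators, and put each observer back with the same companions between sessions. Beyond the procedures themselves, allow only about 15 minutes alone, just before testing. The supporting evidence is narrow, so if you need to know the cost in your colony, run observers and controls both grouped and isolated.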